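It is easy to mistake all the antibacterial activity that catalase removes from honey for the work of peroxide. Although the enzyme is added to destroy peroxide, it can also blunt methylglyoxal, a separate inhibitor of growth. The peroxide share then comes out too large.

Binding assays invite a similar error. Whatever an unlabelled antibody fragment displaces is counted as receptor binding. When the labelled fragment carries a cell-penetrating peptide, however, displacement can occur on receptor-negative cells too, possibly from nonspecific contacts. Both subtractions remove more than their names imply.

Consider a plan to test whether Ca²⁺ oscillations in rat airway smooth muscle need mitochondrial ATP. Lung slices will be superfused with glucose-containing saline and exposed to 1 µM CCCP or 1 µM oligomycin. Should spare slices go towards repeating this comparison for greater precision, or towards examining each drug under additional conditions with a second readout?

The first option still equates what a blocker removes with what its target supplies. If a linked process also affects the signal, repetition only sharpens a biased estimate. Here oligomycin corresponds to catalase or the unlabelled fragment, and ATP to peroxide or the receptor. The uncounted contribution comes from reactive oxygen species (ROS). In arterial muscle, oligomycin can raise ROS and thereby suppress oscillations, resembling CCCP through a different mechanism and exaggerating ATP's importance. Arterial results are inconsistent between laboratories, and in airways this is only a possibility to check.

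Choose the second option. Give vehicle, oligomycin for 20 minutes, or CCCP, each with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Measure total ROS, since a superoxide probe alone can miss the rise. If only oligomycin's inhibition eases, ROS contribute to it and CCCP probably acts through depolarization. If both ease, ROS may be the shared cause. If neither does, establish that the antioxidant worked and measure ATP before assigning it the effect.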